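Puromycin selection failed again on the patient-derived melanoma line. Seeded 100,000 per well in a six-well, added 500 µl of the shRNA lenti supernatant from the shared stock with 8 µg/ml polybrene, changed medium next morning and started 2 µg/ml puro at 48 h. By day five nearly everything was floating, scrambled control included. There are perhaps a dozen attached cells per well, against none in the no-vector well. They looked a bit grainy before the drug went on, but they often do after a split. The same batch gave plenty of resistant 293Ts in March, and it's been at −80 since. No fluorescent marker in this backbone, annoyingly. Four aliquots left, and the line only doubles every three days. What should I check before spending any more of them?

My best bet is poor transduction, possibly compounded by polybrene toxicity. A dozen survivors against none suggests some delivery, and the scrambled failure argues against a hairpin effect. Start with the checks that need no vector.

1. Test polybrene overnight at 0, 2, 4 and 8 µg/ml, given the graininess. If it hurts, lower it or try protamine sulfate at about 5 µg/ml. Let cells recover for 48 h after splitting, and test for mycoplasma.
2. Run a puromycin curve from 0.25 to 2 µg/ml and take the lowest dose that kills in five to seven days. Too much can kill weakly expressing transductants.
3. Look up the envelope, promoter and thaw history. An ecotropic envelope won't suit human cells, and success in easily transduced 293Ts doesn't prove a high titre.

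Then spend one aliquot on dilutions across melanoma cells and 293Ts in 24-well plates, with and without selection. Spin at 800 g for an hour and wait 72 to 96 h before adding puromycin. Poor survival in both points to weak stock, so remake and concentrate it. If only the melanoma fails, borrow a VSV-G GFP vector: green cells point to your prep or selection, while few suggest a hard-to-transduce line needing concentrated vector.

Keep feeding the survivors as a backup, though so few founders won't represent the line.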